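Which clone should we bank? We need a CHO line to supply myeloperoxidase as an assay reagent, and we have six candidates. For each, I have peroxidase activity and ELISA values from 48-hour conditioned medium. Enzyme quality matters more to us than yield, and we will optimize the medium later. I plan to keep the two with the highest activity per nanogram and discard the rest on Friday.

Keep all six for now. Hydrogen peroxide arising in culture irreversibly inactivates secreted MPO, unequally between clones, and the ELISA includes the dead protein. You could discard your best enzyme.

Condition fresh, light-shielded complete medium with catalase, renewing it daily and titrating from about 0.5 µM to a common dose where every clone's ratio plateaus. Add another 50 nM at harvest. Immunocapture the MPO and wash away the catalase before TMB development, then divide by antigen measured in separate wells. Choose using those protected values, and carry the protection into production.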